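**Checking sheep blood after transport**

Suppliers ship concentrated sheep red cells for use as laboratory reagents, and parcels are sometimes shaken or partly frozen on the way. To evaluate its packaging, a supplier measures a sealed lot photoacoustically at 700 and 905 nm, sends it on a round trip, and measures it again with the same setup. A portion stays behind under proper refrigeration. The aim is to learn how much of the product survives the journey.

Compare the returned lot with its own unlysed baseline. Resolve both sets of amplitudes, normalized for fluence and gain, into oxygenated and deoxygenated hemoglobin, and sum the components to obtain T0 before shipping and T afterward. Then T/T0 approximates the surviving fraction of cells, and 1 − T/T0 the lysed fraction.

Retaining all the hemoglobin does not guarantee a steady reading, because near-infrared amplitude in concentrated suspensions follows intact-cell hematocrit. Evidence is sparse and may not transfer to sheep, so calibrate by mixing the retained cells with known proportions of their lysate. Slight damage may escape detection.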